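When a reagent disturbs two connected processes, both effects tend to be assigned to the one on its label. Potassium iodide, applied repeatedly to Arabidopsis buds to clear hydrogen peroxide, also increases the petals' superoxide signal. Nobody knows how. Altered petal cells therefore cannot be blamed on peroxide loss alone, even when staining confirms that loss.

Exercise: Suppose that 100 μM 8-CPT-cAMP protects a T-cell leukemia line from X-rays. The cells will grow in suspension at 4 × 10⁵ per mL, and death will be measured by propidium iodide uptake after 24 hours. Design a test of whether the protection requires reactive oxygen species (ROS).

Solution: Testing necessity means removing something, and the remover may influence the outcome in other ways. Your scavenger corresponds to iodide, and death to petal shape, though no common mechanism is implied. The customary choice, N-acetylcysteine, is tolerated alone by B-cell precursor leukemia cells but kills them when combined with 8-CPT-cAMP. If T cells behave likewise, you would wrongly conclude that protection needs ROS.

Start instead with 100 μM ascorbate for an hour, add agonist, and irradiate after 45 minutes. Run vehicle, agonist, scavenger and both, with and without X-rays. Because this cell type is untested, inspect the unirradiated combination first, and replace the scavenger if the pair kills clearly more than either component. Otherwise, a fall in both ROS and protection supports dependence, which you should confirm with another compatible scavenger.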